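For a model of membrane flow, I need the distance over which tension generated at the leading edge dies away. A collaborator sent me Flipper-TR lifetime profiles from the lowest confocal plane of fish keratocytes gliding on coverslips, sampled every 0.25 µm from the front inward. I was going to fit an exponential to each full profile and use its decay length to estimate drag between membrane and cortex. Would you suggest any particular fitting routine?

A full-profile exponential would probably give too short a length, and hence the wrong drag. The steep first 1–2 µm is largely independent of actin. Membrane adhering to glass reads about 0.25 ns below free membrane, and the optical section picks up free membrane at the outline. Your fit would be dominated by that transition.

Ask your collaborator for shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Form Δτ(d) = τ_untreated(d) − τ_arrested(d), where d is distance from the edge, and fit only beyond where the arrested profile flattens. This subtraction is established for micropatterned cells, so check that your outlines really match. If they do not, fit the untreated data from 2 µm inward.

Use sectors advancing faster than 0.2 µm/min and extend to at least 10 µm where possible. Expect a roughly linear decay over that distance, so start with a straight line and give the model its slope and extent. Confirm that arrest abolishes the slope. Converting it into tension, and then drag, requires a keratocyte calibration.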